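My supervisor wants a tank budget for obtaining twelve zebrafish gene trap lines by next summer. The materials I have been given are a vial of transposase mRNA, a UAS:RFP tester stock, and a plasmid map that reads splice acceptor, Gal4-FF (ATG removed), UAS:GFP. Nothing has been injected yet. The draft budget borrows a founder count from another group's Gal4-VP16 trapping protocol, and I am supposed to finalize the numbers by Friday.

The removed ATG matters, because it makes Gal4-FF depend on fusion to a protein expressed at endogenous levels. That probably leaves this weakened activator below the detection threshold, so I cannot borrow a Gal4-VP16 yield. I should expect a loss of roughly threefold or worse, possibly with no lines at all. Simply tripling the tanks would guarantee nothing.

My first budget item is therefore recloning with Gal4-VP16. Its toxicity is a problem of overexpression and has not been apparent in these fusion lines.

The second item is an embryo test, since support for the swap comes from just one backbone. Each plasmid goes in at about 25 pg, with and without 25 pg of transposase mRNA, and I photograph everything on day three without changing the settings. I want dark controls, signal in nearly every embryo given transposase, and 20–30% bright. A dimmer construct gets no tanks.

Raising only that brightest fraction with Gal4-VP16, I can plan on seven founders per line, so 12 × 7 = 84 screened founders. I will revise that after the first crosses.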